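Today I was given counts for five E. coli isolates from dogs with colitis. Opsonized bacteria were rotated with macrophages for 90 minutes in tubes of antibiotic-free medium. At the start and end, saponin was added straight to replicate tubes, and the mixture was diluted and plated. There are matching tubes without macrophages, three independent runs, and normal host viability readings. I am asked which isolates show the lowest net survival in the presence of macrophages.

The saponin went straight into the tubes, with the medium still there and no antibiotic in it. That means each plate samples all the living bacteria, wherever they happened to be at harvest.

I looked for this because macrophage counts can mislead when cultures sit in gentamicin and only the washed cells are plated. There, an isolate that often exits alive is killed outside and seems well cleared, even with healthy bulk viability readings. In these tubes, a bacterium that exits stays in the sample and still makes a colony. I have no missing fraction to recover, so the standard calculation answers the question.

1. I will convert countable plates to colony-forming units per tube, using the dilution, plated volume and total volume. Technical replicates get averaged within each run, and anything below detection gets reported as a limit.
2. I will confirm that starting counts and ratios of bacteria to macrophages were comparable among isolates.
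3. For every isolate and run, I will divide the 90-minute count by the starting count.
4. I will calculate the same ratio for the tubes without macrophages and divide the first ratio by the second. This allows for each isolate's own growth or death in the medium.
5. I will take the base-ten logarithm of those values and plot all three runs with their mean. The run is my unit of replication, so comparisons among isolates will treat it as a block.
6. I will sort the isolates by that mean, without insisting on an order where the differences are within the variation between runs.

The isolates with the lowest values are the ones these macrophages control best. I will describe the result as net survival over 90 minutes, which combines uptake, killing and growth, just as requested. The ranking can go out from the data I already have.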